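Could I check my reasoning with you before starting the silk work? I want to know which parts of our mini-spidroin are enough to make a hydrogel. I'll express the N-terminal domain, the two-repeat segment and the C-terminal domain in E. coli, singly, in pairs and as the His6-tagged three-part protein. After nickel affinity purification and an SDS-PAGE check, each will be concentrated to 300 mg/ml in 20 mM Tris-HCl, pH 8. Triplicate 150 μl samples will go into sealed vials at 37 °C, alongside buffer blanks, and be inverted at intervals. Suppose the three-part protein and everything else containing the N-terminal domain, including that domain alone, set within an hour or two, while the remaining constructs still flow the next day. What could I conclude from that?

I'll follow the protein from cell to vial. Each construct leaves the nickel column with its tag, so could the histidines be driving association? They are mostly uncharged at pH 8, though leached nickel could bridge them. But the constructs that stay liquid are tagged and purified the same way. The tag would have to act only when the N-terminal domain is present, which still makes that domain the deciding part.

Next comes the concentrator, where protein could precipitate or stay on the membrane, leaving a sample too dilute to set. Turning an hour into more than a day would probably take a substantial loss, and measuring 300 mg/ml in the recovered solution excludes that. In the vial, sealing prevents drying. Crowding alone could make a sample viscous, but it would do so from the start, and equally concentrated constructs still flow.

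I would conclude that the N-terminal domain is sufficient to form a hydrogel at 300 mg/ml, pH 8 and 37 °C, and that among these constructs it is required for setting within a day. The repeats and C-terminal domain are dispensable, although they may influence stiffness, which inversion doesn't measure.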